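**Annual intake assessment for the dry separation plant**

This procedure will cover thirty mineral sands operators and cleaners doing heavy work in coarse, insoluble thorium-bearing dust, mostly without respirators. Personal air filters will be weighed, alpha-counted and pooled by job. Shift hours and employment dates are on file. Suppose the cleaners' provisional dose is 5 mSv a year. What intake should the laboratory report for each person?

Bioassay in such workers can imply intakes several times those assigned from job-group air samples, so air records alone may understate dose.

1. Use arithmetic job means, because geometric means understate cumulative intake. Sample highly exposed people repeatedly, since averages misrepresent unusual individuals.

2. Correct for filter self-absorption and check that samplers and breathing rates suit the job. This is cheap, though it may not close the gap.

3. Predict urinary thorium first, because bioassay is costly. If it should be detectable, measure two or three 24-hour urines by ICP-MS from about five highly exposed workers, plus unexposed controls for background.

4. Divide net daily excreted activity by the ICRP prediction for 1 Bq/day over the exposure period to obtain Bq/day. Assume Type S, 10 µm, nose breathing and 1.7 m³/h.

5. Repeat with 5 and 15 µm, mouth breathing and other dissolution rates, because the gap depends on these assumptions.

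6. Report both intakes, since the comparison cannot settle which is right. If bioassay is consistently higher, tighten dust controls and investigate samplers and particle size.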